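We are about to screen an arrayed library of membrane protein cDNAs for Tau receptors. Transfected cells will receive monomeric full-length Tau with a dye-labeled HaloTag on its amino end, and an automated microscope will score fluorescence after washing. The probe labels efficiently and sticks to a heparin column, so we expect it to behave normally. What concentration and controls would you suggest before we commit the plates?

Settle the tag's position first, because it could matter more than concentration. Heparin binding shows that the basic repeats are available, but a large N-terminal partner can still leave Tau unable to bind cells, seemingly by blocking another binding region. Real receptors could then score as empty wells.

Build a version with HaloTag on the carboxyl end and treat that as your likely screening probe. Label it, your existing protein, and free HaloTag with the same dye. Apply each to neuroblastoma cells at 25, 75, 200 and 500 nM in serum-free medium. Hold them at 4 °C for 30 minutes, rinse cold, and image with identical settings.

Correct fluorescence per cell for labeling efficiency, then subtract the matching free HaloTag value. Screen with the orientation that gives a dose-dependent increase, at a concentration that leaves room for signal above empty-vector cells. Should both fail, assay unmodified Tau before deciding that the test cells lack sites.

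I am extrapolating from APEX2, which is similar in size. HaloTag may behave differently, and this pilot plate will tell you.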